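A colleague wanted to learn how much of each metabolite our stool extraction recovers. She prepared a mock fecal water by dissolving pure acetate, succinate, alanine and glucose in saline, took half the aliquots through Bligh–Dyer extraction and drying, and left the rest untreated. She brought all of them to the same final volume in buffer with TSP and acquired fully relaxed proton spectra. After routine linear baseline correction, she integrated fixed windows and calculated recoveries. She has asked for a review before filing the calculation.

Spectra like these record the protons of whatever is dissolved in the tube, and a window integral counts everything between its limits. With real stool, that can include broad background at 1–5 ppm, probably from macromolecules that survive Bligh–Dyer extraction. It varies among samples and inflates areas even when TSP is narrow. One would then ultrafilter, or subtract a local-minimum baseline matched to ultrafiltered aliquots, before calculating anything.

Her starting material was four pure small molecules in saline. It contained no macromolecules for the extraction to carry over, so her linear baseline and fixed windows are sound. Further subtraction would only risk shaving real signal.

The calculation can be filed as it stands. For each compound, recovery is its area relative to TSP in the extracted aliquots, divided by the same ratio in the untreated aliquots. She should report the mean and the spread among replicates. A shortfall can be read as a preparation loss from this mixture, most likely during partitioning or drying, although recovery from real stool may differ.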